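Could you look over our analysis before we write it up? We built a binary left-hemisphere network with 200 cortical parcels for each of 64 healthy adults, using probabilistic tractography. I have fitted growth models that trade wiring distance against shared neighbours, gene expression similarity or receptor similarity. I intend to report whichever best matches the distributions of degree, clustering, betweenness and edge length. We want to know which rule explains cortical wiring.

That comparison, usually summarized as max(KS), mainly rewards short-range structure. Misplaced long edges are penalized less than misplaced short ones, yet they do more to relocate hubs. I would proceed as follows.

1. Above all, calculate recovery, meaning shared edges divided by empirical edges, separately below 30 mm, at 30–90 mm and beyond 90 mm. Expect even good scorers to miss nearly all long edges. Add each band's fraction of generated edges that are false, and the degree rank correlation.
2. Calibrate the score by swapping real edges, once each, for absent ones of similar length. Work shortest-first, longest-first and randomly, averaging about 30 runs and following all four KS components and degree correlation.
3. Fit distance-only and smoothed-random-map baselines, since meaningless maps can rival your gene and receptor maps.
4. Compare your participants pairwise. A convincing model reaches their range on both max(KS) and degree correlation.
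5. Within 10 mm windows, check whether each rule's likeliest long edges exist more often than the window's density predicts. If they do not, change the rule.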